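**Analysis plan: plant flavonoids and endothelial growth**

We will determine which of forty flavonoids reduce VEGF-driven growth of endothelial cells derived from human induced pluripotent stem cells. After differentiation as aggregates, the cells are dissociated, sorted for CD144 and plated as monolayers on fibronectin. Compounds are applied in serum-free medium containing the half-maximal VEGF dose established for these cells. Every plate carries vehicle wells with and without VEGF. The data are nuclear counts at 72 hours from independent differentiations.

These counts arise from cells surviving and dividing in response to the VEGF supplied, so the gap between the two vehicle controls defines the response available for inhibition.

We considered whether compounds also need testing in unsupplemented medium. That is necessary in 3D cultures where endothelial and mural cells develop together and form networks without added factors. There, VEGF and FGF2 shift growth from internal assembly toward outward sprouting, and drug sensitivity can change although the controls finish alike. Our cells are sorted and grown flat before treatment. They have neither mural partners nor a spheroid interior in which to assemble vessels, so we will retain the single half-maximal dose.

Each well will be expressed as (count − mean unstimulated count)/(mean stimulated count − mean unstimulated count), using controls from its own plate. Plates with overlapping controls will be repeated. Compounds falling more than three control standard deviations below stimulated vehicle will proceed to dose-response and cytotoxicity testing. The differentiation will be the unit of replication, and conclusions will cover monolayer growth only.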